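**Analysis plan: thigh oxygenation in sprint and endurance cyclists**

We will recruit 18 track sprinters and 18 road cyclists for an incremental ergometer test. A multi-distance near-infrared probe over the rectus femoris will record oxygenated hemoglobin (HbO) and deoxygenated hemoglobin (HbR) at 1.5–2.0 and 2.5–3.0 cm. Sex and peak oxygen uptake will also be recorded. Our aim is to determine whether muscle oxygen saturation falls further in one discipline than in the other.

The customary check accepts matching short- and long-pair saturations as proof of a muscle signal, but diluted readings can match too. Slope methods largely reject thin skin absorbers, whereas a few millimetres of fat can flatten both responses similarly.

We will therefore measure probe-site adipose thickness in every rider. For each pair, we will calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT, then take the fall from light pedaling to exhaustion.

Our primary check will be to plot and fit fall = a + b × thickness, reporting b with its confidence interval. A negative slope will support dilution, subject to checks on sex and fitness. A flat slope will be treated as inconclusive if its interval is wide or thickness varies little. We will also calculate 100 × (HbT_long − HbT_short)/HbT_short and read positive values as suggesting layering.

If falls depend on thickness, we will describe them as probably attenuated and include thickness when comparing disciplines. Because we have no muscle-only reference, we will not derive a correction factor.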